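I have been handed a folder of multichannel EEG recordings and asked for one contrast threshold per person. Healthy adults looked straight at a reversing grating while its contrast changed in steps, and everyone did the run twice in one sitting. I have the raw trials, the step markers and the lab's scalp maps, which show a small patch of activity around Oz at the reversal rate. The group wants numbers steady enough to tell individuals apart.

These thresholds come from z-scores, so what I need is signal relative to noise. My habit would be a whole-head average reference, to preserve amplitude. But that leaves most of the shared posterior background in place and can bring in distant muscle activity. With such a compact peak, subtracting nearby channels may cost proportionally less signal than noise.

I will repair bad channels, then subtract the mean of Oz, O1, O2, POz and Iz from every channel. Oz can stay in that set, since it becomes 0.8 × (Oz − mean of the other four), an approximate Laplacian. Smaller voltages should not worry me.

After averaging each step's waveforms, I will compute z = (response amplitude − mean of nearby noise bins) / their standard deviation. Thresholds will come from the single electrode with the best mean z over the stronger half of the sweep. Pooling the five waveforms would give zero.

The gain is not guaranteed, so I will run both references and compare z-scores, failed estimates and ICC(3,1) between runs.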